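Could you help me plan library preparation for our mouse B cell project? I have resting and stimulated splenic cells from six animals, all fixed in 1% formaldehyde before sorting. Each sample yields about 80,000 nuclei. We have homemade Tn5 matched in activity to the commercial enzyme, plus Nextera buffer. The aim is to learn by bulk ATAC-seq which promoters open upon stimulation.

The decision that matters most is tagmentation temperature, and I would plan on 55 °C. That heat weakens promoter signal in unfixed nuclei, yet in crosslinked ones it can lift transcription start site (TSS) enrichment by about half over the standard 37 °C.

Mouse primary cells may differ from the little human material behind this advice, so begin with paired aliquots of 20,000 permeabilised nuclei. Your enzyme and buffer are fine. Tagment one aliquot at each temperature for 30 minutes without shaking, reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours, then purify, amplify and sequence.

Score enrichment as the highest aggregate coverage near TSSs over coverage 2 kb away. Also inspect your target promoters, the mitochondrial fraction and the share of nuclear reads in a pooled peak set. That share may hardly move even when promoters improve.

If the gain holds, use 55 °C for both groups, accepting slightly thinner enhancer coverage. Mitochondrial reads will rise, and if they reach half the library, order twice your nuclear read target.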